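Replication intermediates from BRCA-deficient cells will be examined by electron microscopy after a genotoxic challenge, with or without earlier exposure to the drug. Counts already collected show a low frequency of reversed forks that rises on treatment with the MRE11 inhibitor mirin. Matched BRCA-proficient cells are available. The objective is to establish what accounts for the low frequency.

Existing counts will be described only as mirin-sensitive. Besides protecting regressed arms, mirin suppresses detectable gaps and may steer repriming forks into reversal, so recovery cannot identify a mechanism. Such steering is unproven, but any fall in gapped forks under mirin will flag an effect beyond protection.

Two primary endpoints will decide the interpretation. The first is degradation, measured as shortening of the first label on two-color DNA fibers under matching treatments, with and without mirin. The challenge alone serves as positive control. The second is reversal without mirin in proficient cells, where reversed forks survive, replicated sufficiently to reveal a modest effect of pre-exposure.

Supporting endpoints will be internal daughter-arm gaps away from the junction, confirmed with S1 nuclease, and the return of degradation after PRIMPOL depletion.

If mirin rescues both short tracts and low reversal, the result supports degradation. Intact tracts, extra gaps and reduced reversal in proficient cells support infrequent formation, although fibers cannot exclude short resection.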